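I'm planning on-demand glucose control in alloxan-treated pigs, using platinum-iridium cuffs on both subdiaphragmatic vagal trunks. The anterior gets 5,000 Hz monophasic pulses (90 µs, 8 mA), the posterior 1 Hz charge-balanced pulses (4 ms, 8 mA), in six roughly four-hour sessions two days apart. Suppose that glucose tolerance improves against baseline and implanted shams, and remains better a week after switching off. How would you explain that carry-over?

Let's start with what each electrode delivers. On the anterior trunk, 90 µs pulses at 5,000 Hz occupy 45% of the time. Because they are monophasic, 8 mA averages to 3.6 mA of direct current, or about 52 coulombs per four-hour session. Platinum-iridium can reversibly accept only a tiny fraction of that. We would therefore drive electrolysis, pH shifts and metal dissolution against the nerve, at a current far beyond what it tolerates for hours.

The posterior pulses are balanced and infrequent, so they worry us less, although 32 µC per phase needs checking against electrode area. Could the cuffs alone be responsible? The implanted shams largely exclude that, but they pass no current and cannot control for electrochemical injury.

We might propose improved beta-cell function after relief from hyperglycaemia, or neural plasticity. However, six brief sessions offer limited relief, while reversible kilohertz block normally wears off within minutes to hours. Axonal damage would easily last a week, and losing the anterior trunk's hepatic and gastric fibres could alter liver glucose handling and slow gastric emptying, flattening an oral tolerance curve.

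Our likeliest explanation is therefore an electrochemical lesion of the anterior trunk, effectively a partial vagotomy, which would undermine the on-demand claim. We should switch to charge-balanced biphasic block and verify negligible direct current at the output, including whether the generator already provides passive recharge. Then we check compound action potentials across the cuff and nerve histology. Carry-over with an intact, conducting nerve would justify looking for physiological adaptation.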